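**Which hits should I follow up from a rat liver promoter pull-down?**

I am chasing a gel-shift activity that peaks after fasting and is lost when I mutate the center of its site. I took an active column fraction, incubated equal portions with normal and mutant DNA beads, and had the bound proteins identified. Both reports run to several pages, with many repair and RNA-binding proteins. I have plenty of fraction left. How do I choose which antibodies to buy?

Reports like yours arise because DNA beads collect abundant general nucleic acid binders along with a scarce specific factor. Mutant beads also pick up a little of that factor, so even a shared hit could be your protein.

Before buying anything, redo the binding in crossed order. Divide your most active fraction, in shift buffer with titrated poly(dI-dC), between equally loaded normal and mutant beads. After an hour in the cold, **give each unbound portion to fresh beads of the other kind** and incubate again. Both portions have now lost sticky proteins, and the one reaching mutant beads has already lost the factor.

Give the final beads identical washes and salt steps, up to 1 M KCl. Only the normal-site eluate should shift. Compare it with its partner by spectral counts and peptide numbers, expecting leftover background. Buy antibodies for leaders whose translated products, alone or mixed, recreate your band.

The approach is not widely tested, so assay every stage. It will not suit you if mutant beads soak up much of the activity or two incubations destroy it.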